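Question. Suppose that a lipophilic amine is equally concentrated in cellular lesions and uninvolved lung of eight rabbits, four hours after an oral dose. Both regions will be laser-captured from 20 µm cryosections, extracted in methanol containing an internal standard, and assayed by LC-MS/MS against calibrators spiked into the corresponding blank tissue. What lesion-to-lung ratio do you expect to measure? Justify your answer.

Model answer. Two unlike materials are processed before any reference is added. Calibration cannot see losses from that interval, and they cancel in a ratio only if they are proportionally equal.

Here the interval covers cutting and capture, and spiked drug also cannot show whether tissue-bound drug is released. The ratio therefore need not be one. Its direction cannot be deduced, although limited evidence indicates that it can fall to about 0.25, perhaps through degradation or poor extraction. All eight rabbits could agree, falsely suggesting that lesions exclude the drug.

Laser capture can miss a different fraction in each tissue despite matched calibrators, so each tissue needs its own homogenate reference. Homogenize lung and trimmed lesions from the same rabbits, calculate recovery as captured concentration over homogenate concentration, and divide each captured value by its tissue's geometric mean recovery. Only the corrected ratio should be expected to approach one.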